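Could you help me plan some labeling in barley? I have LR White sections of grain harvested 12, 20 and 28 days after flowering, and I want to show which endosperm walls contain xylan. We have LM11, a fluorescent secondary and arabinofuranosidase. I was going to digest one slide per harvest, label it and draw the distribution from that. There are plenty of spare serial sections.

Use those spares for an alkali treatment, and draw your map from them. In oat, arabinofuranosidase can leave walls beneath the aleurone blank even though they label strongly after NaOH, probably because the enzyme leaves acetyl groups behind. That evidence is qualitative, so your barley needs its own comparison.

Swell sections in 2 M urea for 30 minutes and rinse well in PBS. At every harvest, give neighboring sections NaOH, arabinofuranosidase or buffer. Pilot the NaOH around 0.1 M for 30–60 minutes at room temperature, settling on the gentlest conditions that give maximal labeling without damage or lifting. Wash to neutrality, block for 30 minutes in 1% BSA in PBS, and apply LM11 for at least an hour at room temperature, then overnight at 4 °C. Wash and add your secondary.

Photograph matching regions at fixed settings, looking hardest just inside the aleurone. On unmasked sections, both xylanase digestion and antibody preincubation with wheat arabinoxylan should eliminate labeling. Report where the signal lies, since its brightness will not tell you how much xylan there is.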